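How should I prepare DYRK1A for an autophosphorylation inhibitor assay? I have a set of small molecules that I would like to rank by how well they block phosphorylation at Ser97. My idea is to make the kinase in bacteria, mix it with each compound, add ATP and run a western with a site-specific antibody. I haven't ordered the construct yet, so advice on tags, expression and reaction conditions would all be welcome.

Order the Y319E mutant and express it in E. coli at 6 °C. That gives you kinase that starts with little p-Ser97 and acquires it when you supply ATP. Y319D works too, but putting either acidic residue at Tyr321 makes the protein aggregate.

Ser97 normally gets its phosphate during folding, and mature kinase hardly replaces it after phosphatase treatment. Chilling the culture holds that event back, but may also suppress the activation-loop tyrosine phosphorylation that appears to precede it. Cold-grown wild type stays unresponsive, so you need the mutation to imitate that earlier step.

Put GST on the N terminus and Twin-Strep on the C terminus, use a cold-shock vector, and induce for 24 hours at 6 °C with 1 mM IPTG. Keeping everything chilled, capture on Strep-Tactin followed by glutathione beads. Leave the kinase on those beads and don't dephosphorylate it.

Prepare wild type alongside and test both with and without ATP. They should phosphorylate a peptide about equally, but only the mutant should gain p-Ser97. A band shift alone doesn't count.

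For each reaction, suspend 0.5 pmol kinase in 100 µl containing 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. Working at 37 °C, preincubate with compound (1% DMSO) for half an hour, add BSA to 0.1 mg/ml for another half hour, then give it 100 µM ATP for two hours. Going up to 1 mM can make inhibitors look weaker.

Elute with SDS-urea buffer and probe for p-Ser97, phosphotyrosine and total kinase. Fit a four-parameter logistic to (compound − no ATP)/(vehicle − no ATP).

Run peptide assays on your hits as well. Conventional inhibitors block the Ser97, tyrosine and peptide reactions, whereas intermediate-selective ones can spare the last two. Finally, retest on wild type, dosing before cell-free translation or cellular induction, as the mutant probably captures only part of real folding.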